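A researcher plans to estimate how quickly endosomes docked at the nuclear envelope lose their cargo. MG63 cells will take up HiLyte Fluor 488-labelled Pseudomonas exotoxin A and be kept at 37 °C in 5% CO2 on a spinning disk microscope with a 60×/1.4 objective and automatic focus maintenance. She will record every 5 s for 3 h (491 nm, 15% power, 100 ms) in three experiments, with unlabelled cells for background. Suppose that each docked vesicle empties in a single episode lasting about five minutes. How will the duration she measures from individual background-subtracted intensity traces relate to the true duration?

The obvious reading is that each trace will show a fairly steady signal, a fall lasting about five minutes, and then a low plateau, so that the length of the fall gives the true duration. At one frame every 5 s, an episode spans about 60 frames, and the sampling interval contributes an uncertainty of only a few percent.

What could undo this is photobleaching, which also makes a vesicle dim and is not removed by subtracting the background of unlabelled cells. The full recording contains 2,160 exposures, or 216 s of illumination, so appreciable fading by the end is plausible. To distort the duration, however, bleaching would have to remove a substantial share of the signal on the timescale of one episode, which involves only 6 s of illumination.

The bleaching rate cannot be calculated from a percentage power setting, but a pessimistic case gives a rough scale. Even if the dye lost 90% of its fluorescence over the three hours, it would lose only about 6% in any five minutes. That is a shallow slope beside the near-complete loss from an emptying vesicle, and the start and end of the episode would still be marked by clear changes in slope. Late vesicles would be dimmer and their traces noisier, but lowering the starting brightness does not itself shorten or lengthen the fall. Bleaching fast enough to rival emptying would extinguish the signal early in the recording, which is unlikely for this dye under modest spinning disk illumination. Focus maintenance and the docked position of the vesicles also help to keep the signal steady outside the episode.

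The obvious reading therefore holds. Timing each trace from the onset of its steep fall to its lower plateau, she should measure about five minutes, close to the true duration.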